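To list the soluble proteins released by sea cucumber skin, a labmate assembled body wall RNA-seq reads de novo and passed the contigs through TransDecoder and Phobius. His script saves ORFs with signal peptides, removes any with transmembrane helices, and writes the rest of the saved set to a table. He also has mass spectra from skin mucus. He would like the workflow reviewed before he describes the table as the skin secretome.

Start positions in ORFs predicted from assembled transcripts are guesses, and some lie upstream of the real initiator. A 5′-partial ORF may hold an entire protein plus translated leader sequence, and even a complete one may begin at the wrong methionine. Phobius can then report the displaced signal peptide as a transmembrane helix, and this script silently discards the protein.

The script needs a second pass ahead of its filters. It should collect negatives with a helix near the N-terminus, shorten each to the last methionine before that helix, and resubmit them to Phobius. Those that now show a signal peptide join the first-pass positives with a flag, while those lacking a suitable methionine stay unresolved. Removal of proteins with remaining helices comes last.

His spectra offer a useful check, since peptides from a deleted stretch argue against the cut. Conservation of that stretch in homologs does too. There is no established recovery rate, so he should estimate his own loss by dividing the rescues by the sum of rescues and first-pass positives.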